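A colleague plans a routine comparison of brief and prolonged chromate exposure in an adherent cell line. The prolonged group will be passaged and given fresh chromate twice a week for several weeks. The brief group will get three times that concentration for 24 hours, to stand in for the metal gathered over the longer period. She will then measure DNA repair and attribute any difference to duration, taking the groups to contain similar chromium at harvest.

The tripled dose should not be fixed yet, because the adjustment may be in the wrong direction. A549 cells maintained this way in 1 µM chromate contain about one third of their 24-hour level from the first week through the fifth. This happens despite repeated dosing and cell counts of roughly half the untreated number. In those cells, equal doses already leave the brief group about threefold higher, and raising its dose enlarges the gap. Her line and dose may give another ratio, so she needs to measure it.

First, she should run the prolonged treatment for two weeks on the intended schedule and harvest each week. Alongside it, she should grow untreated controls and cells exposed for 24 hours to the same concentration. This is the most valuable change to the plan, as it establishes which way the acute dose must move.

Second, she should wash the cells and determine their number, mean volume and chromium content. The intracellular concentration is chromium content / (number × mean volume).

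Third, if the prolonged level is lower, she should multiply the tested acute dose by the prolonged level divided by the brief level. With a 1 µM test dose and a gap near threefold, that points to about 0.35 µM.

Fourth, she should verify the prediction, which holds only as far as uptake is proportional to dose. In that example, she would expose comparable cultures to 0.1, 0.2, 0.35, 0.5 and 1 µM for 24 hours, plot measured chromium against dose, and read off the dose that meets the prolonged level.

I recommend dropping the automatic tripling and starting the repair experiment once this calibration has supplied the acute dose.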